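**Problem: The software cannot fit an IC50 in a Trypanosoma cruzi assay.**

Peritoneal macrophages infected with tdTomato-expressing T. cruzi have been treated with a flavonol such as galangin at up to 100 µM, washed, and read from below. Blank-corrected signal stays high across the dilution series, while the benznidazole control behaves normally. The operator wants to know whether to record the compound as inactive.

Count parasites before deciding. Tens of micromolar flavonol aglycone can leave red background that washes and blanks fail to remove, concealing real inhibition.

Repeat the treatment on chamber slides, fix, and stain with Giemsa. Tally amastigotes in 200–500 macrophages per culture, and multiply percent infected by mean amastigotes per infected cell. Fit the IC50 from 100 × (1 − treated value/vehicle value).

This advice is extrapolated from Leishmania, so test washed, uninfected macrophages at each dose. Disregard fluorescence wherever they exceed vehicle variation or infected-well readings increase with dose.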